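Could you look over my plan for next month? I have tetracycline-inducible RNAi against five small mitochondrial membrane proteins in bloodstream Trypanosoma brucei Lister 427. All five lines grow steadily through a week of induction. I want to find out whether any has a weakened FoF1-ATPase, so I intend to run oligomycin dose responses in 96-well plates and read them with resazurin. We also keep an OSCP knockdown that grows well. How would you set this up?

Make carboxyatractyloside your screening drug. It blocks the ADP/ATP carrier supplying the ATPase, and a strong knockdown can become at least ten times more sensitive. With oligomycin, expect only about twofold, so milder defects may vanish into scatter.

That advantage rests on limited evidence. Try both drugs first on your OSCP and parental lines, with and without tetracycline, and compare each shift with replicate variation. Check price and solubility beforehand, because you may need millimolar carboxyatractyloside.

Induce for roughly four days, confirming depletion by immunoblot. Plate induced and uninduced cells together, each with untreated controls, across nine or ten threefold dilutions from a top dose chosen in the pilot. Divide the uninduced EC50 by the induced EC50, giving a lower bound if the uninduced curve never falls halfway. Call hits against the variation in parental log ratios.

Faulty ATP delivery could also produce a hit. Follow up with a carrier blot, blue native immunoblots for FoF1, and safranin O measurements of ATP-driven polarization in permeabilized cells.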